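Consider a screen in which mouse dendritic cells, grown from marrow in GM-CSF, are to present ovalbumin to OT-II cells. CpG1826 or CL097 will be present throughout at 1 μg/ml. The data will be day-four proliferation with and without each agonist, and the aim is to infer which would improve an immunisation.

Measured proliferation is the net result of stimulation and suppression. Here suppression dominates, so the ratio R = (proliferation with antigen and agonist)/(proliferation with antigen alone) falls below one even for CpG, which works in mice.

The cultures make nitric oxide and prostaglandin E2, so inhibit their synthesis with 40 μM L-NMMA and 10 μM indomethacin, using neither, each and both. The denominator also rises, so calculate R within each treatment. Dual inhibition restores most proliferation, leaving open whether both pathways matter or L-NMMA is underdosed. Because rescued cultures need not rank adjuvants as animals do, make the selection in mice.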